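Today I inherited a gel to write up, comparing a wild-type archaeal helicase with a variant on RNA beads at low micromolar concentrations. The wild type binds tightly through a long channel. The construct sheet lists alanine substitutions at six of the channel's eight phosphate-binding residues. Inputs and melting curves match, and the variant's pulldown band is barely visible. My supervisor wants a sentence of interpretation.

Had only one edge contact gone, I would have expected a strong band, since the rest of a tight channel can keep Kd well below micromolar reagent levels. This variant has lost six of eight, so little remains to compensate, and the straightforward reading holds. I will subtract background, normalize to input and write, "The substitutions strongly reduce RNA binding under these conditions." Matching melting curves argue against misfolding. Experience with channel mutants varies between labs, so I will check the magnitude with a gel shift titration.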